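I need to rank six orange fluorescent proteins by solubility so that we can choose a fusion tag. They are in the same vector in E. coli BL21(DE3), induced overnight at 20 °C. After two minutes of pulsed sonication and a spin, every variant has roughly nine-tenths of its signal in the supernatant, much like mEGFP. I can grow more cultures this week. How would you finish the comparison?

Your readings arise when lysis releases both dissolved protein and any fluorescent aggregates, and the spin removes only sufficiently large particles. Sonication probably fragments aggregates, allowing poor tags to score like good ones. Record these samples as "extractable by sonication, solubility undetermined."

Grow matched replicates with mEGFP, empty vector and ideally a known aggregator. Replace sonication with the mild detergent B-PER, using 4 mL per gram of cells and rocking for 15 minutes at room temperature. Keep an aliquot, and centrifuge the remainder at more than 20,000 × g for 10 minutes. Resuspend the pellet to the same volume in B-PER. From linear, background-subtracted readings, calculate extraction efficiency as supernatant/(supernatant + pellet), checking recovery against the aliquot. Poor mEGFP extraction means that all samples need better lysis. Differences within replicate variation are ties, and SDS-PAGE will reveal dark, misfolded protein.

No published comparison underpins this, and results vary among labs, so also sonicate half of a few cultures and compare. Take finalists through size-exclusion chromatography, the organized smooth endoplasmic reticulum assay and test fusions.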